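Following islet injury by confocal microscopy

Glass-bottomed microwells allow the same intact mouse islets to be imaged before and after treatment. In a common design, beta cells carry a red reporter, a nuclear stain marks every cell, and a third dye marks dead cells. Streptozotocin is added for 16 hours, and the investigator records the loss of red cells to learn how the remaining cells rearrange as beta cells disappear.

Investigators usually count only red cells, trusting GLUT2 uptake to spare the rest. That can hide wholesale death: about 1 mM is selective, but 1.5 mM kills nearly every cell. Standard cytokine mixtures also kill both populations. Because these doses are provisional, image vehicle, 0.5, 1.0 and 1.5 mM wells. Count living red, living non-red and dead cells, including shed ones. Divide each living group's share of the total by its vehicle share. Study rearrangement only where the red ratio falls and the non-red ratio remains near one.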